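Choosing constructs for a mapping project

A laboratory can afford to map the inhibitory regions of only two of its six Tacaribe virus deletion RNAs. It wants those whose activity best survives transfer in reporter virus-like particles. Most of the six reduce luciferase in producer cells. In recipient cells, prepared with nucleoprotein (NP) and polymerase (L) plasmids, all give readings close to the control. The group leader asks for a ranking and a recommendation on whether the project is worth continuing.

The ranking should come from untransfected recipients. Extra NP and L brighten the signal but can largely conceal inhibition, even when less minigenome has been packaged. They probably relieve competition for scarce replication proteins. The present readings could therefore lead the group to rank noise or abandon active constructs.

1. Titrate minigenome, NP and L in producers. Keep the signal strong, and confirm that halving both helpers clearly lowers it.
2. Use a nanoluciferase minigenome near natural segment length that also encodes the glycoprotein and matrix protein. Short minigenomes can miss inhibition by medium-sized deletion RNAs.
3. Prepare producers for each candidate, a control without deletion RNA, and a background control without L.
4. At 72 hours, split each supernatant between untransfected recipients and recipients given NP and L. Read both 72 hours later.
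5. Confirm that the untransfected control clearly exceeds background and falls with supernatant dilution. If helpers prove essential, scale them to well area, titrate them, and repeat the dilution check.
6. Within each recipient condition, calculate R = signal with candidate / signal without candidate. Masking appears as R below one in untransfected cells and near one in supplemented cells.
7. Repeat independently and rank by R in untransfected cells, lowest first. Treat differences within experimental scatter as ties.
8. Measure minigenome and deletion RNA in released particles. A low R can reflect reduced delivery, continued competition, or both. If the project depends on continued competition, also compare recipients at matched minigenome input.

Continue with the best two if their ratios are reproducibly below one. Evidence for masking is confined to one virus system, helper dose and time point, so use the paired recipients to establish whether it explains this laboratory's flat results.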